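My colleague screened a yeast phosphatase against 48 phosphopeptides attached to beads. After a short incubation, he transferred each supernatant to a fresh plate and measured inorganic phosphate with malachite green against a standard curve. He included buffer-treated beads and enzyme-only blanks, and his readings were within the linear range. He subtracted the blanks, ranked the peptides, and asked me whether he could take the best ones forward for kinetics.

Take the top peptides forward as planned. A screen on immobilized peptides needs extra controls when activity is inferred from lost antibody staining, because enzyme that stays bound can hide a phosphate without removing it. This assay measured phosphate released into the supernatant, which is a product of the reaction. Enzyme merely sitting on a bead cannot generate that signal, and the blanks account for phosphate from the reagents. Stripping the beads or probing them for retained protein is therefore unnecessary, and the blank-corrected ranking is a sound basis for choosing peptides.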